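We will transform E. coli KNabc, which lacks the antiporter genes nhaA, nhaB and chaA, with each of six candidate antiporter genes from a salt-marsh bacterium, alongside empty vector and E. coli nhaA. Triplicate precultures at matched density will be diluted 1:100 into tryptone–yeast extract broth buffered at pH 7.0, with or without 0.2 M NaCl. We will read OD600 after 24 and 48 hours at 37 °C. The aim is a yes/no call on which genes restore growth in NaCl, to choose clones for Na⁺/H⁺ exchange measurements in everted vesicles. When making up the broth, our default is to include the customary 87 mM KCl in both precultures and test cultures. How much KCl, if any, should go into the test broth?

The test broth must let KNabc grow without added NaCl, suppress the empty-vector strain at 0.2 M NaCl, and allow a working antiporter to rescue it. KCl should be changed only if it threatens one of those conditions.

The first possibility is potassium toxicity, since ChaA can export K⁺ as well as Na⁺. However, 87 mM is well below the normal cytoplasmic level of a few hundred millimolar, other potassium efflux routes remain, and pH 7.0 makes little demand on antiporters for pH control. The cultures without NaCl contain the same KCl and would reveal any failure to tolerate it.

The second is osmotic stress. The two salts contribute about 2 × (0.087 + 0.2), or 0.57 osmol per litre, of which KCl supplies only 0.17. Even with nutrients and buffer, this is within the range in which E. coli grows well in rich broth. Readings at 24 and 48 hours allow for modest slowing, and the nhaA control shows whether rescue is achievable.

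The third is that potassium could ease sodium stress enough to blur the call. Potassium supports turgor and enzyme function, but it does not replace the missing sodium exporters, and 0.2 M NaCl remains a heavy load for this strain. The empty vector is therefore expected to stay inhibited, and it tests that expectation directly in the same broth. A candidate might instead help by improving potassium uptake, but ample potassium should reduce that advantage, and the vesicle measurements will establish whether each selected clone really exchanges Na⁺ for H⁺.

Omitting KCl would not produce a potassium-free test in any case. Yeast extract supplies millimolar potassium, and the 1:100 inoculum carries over nearly another 0.9 mM. Omission would mainly introduce a second difference between preculture and test conditions, while a KCl series would address potassium dependence, which is unnecessary for choosing clones.

None of these effects gives a reason to alter the recipe. The test broth should contain the customary 87 mM KCl, both with and without 0.2 M NaCl, and the screen should proceed as planned.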